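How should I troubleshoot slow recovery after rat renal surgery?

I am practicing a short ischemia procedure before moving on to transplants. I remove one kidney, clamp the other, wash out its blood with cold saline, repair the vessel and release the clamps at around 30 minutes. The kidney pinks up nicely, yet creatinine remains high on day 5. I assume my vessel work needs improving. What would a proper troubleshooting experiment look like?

Best answer: Test the fluid before blaming your hands. Cold saline can leave a rat kidney worse off than no flush at all. After 30 minutes of warm, blood-filled clamping, creatinine usually rises on day 1 and is falling by day 3. With cold saline, it can peak higher and stay elevated through day 5. More practice would leave that cause untouched.

1. Switch your working flush to histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C. This matters most. HTK causes less injury and performs best at that temperature, whereas saline is about equally harmful at 4 and 15 °C.
2. Compare the two fluids at both temperatures under identical surgery. Add shams, clamping alone, and incision and repair without a flush. Keep ischemia time equal in all ischemic groups.
3. From a pilot, estimate the day 1 creatinine gap between saline and clamping alone, d, and the standard deviation, s. For 80% power at two-sided α = 0.05, allow about 16(s/d)² + 1 rats per group. If d is 1.5 times s, that rounds up to nine. Add animals for losses and tissue collection.
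4. Measure creatinine and urea at baseline and on days 1, 3 and 5. Grade tubular necrosis on those postoperative days too. Days 3–5 separate best, as unflushed kidneys heal.
5. Optionally, blot for ezrin, which links membrane to cytoskeleton and may fall by about a third after flushing. Use the removed kidney as the reference and normalize to protein disulfide isomerase, because cold may disturb actin and tubulin.
6. Confirm normal shams and clamp-only recovery by day 3. Poor repair-only results implicate the surgery, while doing worse with saline than HTK implicates the fluid.

Run this check yourself, as other labs' results are mixed. The evidence covers brief ischemia in male rats without transplantation, and does not show that HTK beats no flush. Longer warm ischemia becomes severe.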